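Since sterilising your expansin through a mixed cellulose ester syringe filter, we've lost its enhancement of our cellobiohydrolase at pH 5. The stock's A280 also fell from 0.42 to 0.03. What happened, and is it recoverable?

The expansin almost certainly stuck to the filter. Mixed cellulose ester contains nitrocellulose, which binds protein strongly, as it does on a blot. Your A280 says that about 93% has gone, so the usual volume now delivers only about a fourteenth of the dose, which is enough to explain the lost enhancement.

Some may be recoverable if you still have the filter and it is wet. Pass 0.5 to 1 mL of buffer at about pH 7.5, containing 0.5 M NaCl and 0.1% Tween 20, gently back and forth, allowing a 30 minute soak. Check the eluate on a gel beside the filtrate and any unfiltered stock. If there's a useful band, exchange it into assay buffer and retest it. You'll need a detergent-matched control, because Tween is hard to remove and can itself enhance cellulose hydrolysis. Expect partial recovery at best. Harsher elution risks denaturing the protein, and the filtrate is only worth concentrating if you have a large volume.

For results you need to rely on, I'd start from a fresh aliquot. Use a 0.22 µm low-binding PES or hydrophilic PVDF filter of the smallest practical diameter, filter the stock at its most concentrated, and chase it with a little buffer. Try a small portion first and compare A280 before and after, spinning it beforehand so that aggregates don't inflate the starting value. If the spin alone removes most of the absorbance, the stock has precipitated and needs replacing. Avoid cellulose-based membranes where you can, including in spin concentrators, since expansins bind cellulose.

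Then compare filtered and unfiltered expansin at equal protein concentration in your pH 5 assay, alongside cellobiohydrolase alone and with a matching amount of BSA. The enhancement should return with the dose. If you only need to prevent microbial growth during long digests, you can skip filtration and include 0.02% sodium azide in all the reactions, keeping them capped and away from strong acid.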